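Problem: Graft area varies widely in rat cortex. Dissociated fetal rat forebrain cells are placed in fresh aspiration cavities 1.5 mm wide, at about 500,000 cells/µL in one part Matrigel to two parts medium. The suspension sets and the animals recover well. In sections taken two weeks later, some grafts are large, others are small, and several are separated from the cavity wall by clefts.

The usual response is to add Matrigel for a better hold, but rich mixes may themselves produce clefts and uneven sizes. Dilute instead to one part Matrigel in four parts cold medium, and leave it 10-30 minutes before closing. At around 2 mg/mL, this misses the customary 3-4 mg/mL, but a dense, confined suspension can still set. Further dilution may trade graft size for vessels. This advice rests on limited mouse work and laboratories disagree, so confirm it in rats by comparing two-week area, clefts and vessel density at 1:3, 1:4 and 1:5.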